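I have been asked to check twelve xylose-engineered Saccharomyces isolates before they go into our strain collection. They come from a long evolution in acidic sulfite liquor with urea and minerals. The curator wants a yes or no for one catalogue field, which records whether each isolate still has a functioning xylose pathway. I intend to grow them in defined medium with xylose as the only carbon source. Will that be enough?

The essential step is to inoculate washed cells into defined medium with 20 g/L xylose and see whether they grow. I'll include the engineered parent as a positive control, a strain without the pathway as a negative control, and a sugar-free tube for each isolate to reveal growth on reserves.

Their history did make me pause. Yeast evolved in this liquor on urea and minerals can tolerate it and still leave almost all its xylose, despite growing on xylose in clean medium. That makes a clean test misleading when someone is choosing a strain to ferment the liquor. For that purpose I would want several lines evolved with 10 g/L yeast extract, transferred at an OD600 of around 20 or above, and then checked for xylose use in liquor under production conditions.

But the curator is asking only whether the pathway still works. Growth on xylose alone demonstrates that, whatever an isolate does in liquor. I'll run the defined-medium test as planned and enter a yes for each isolate that clearly outgrows its sugar-free control.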